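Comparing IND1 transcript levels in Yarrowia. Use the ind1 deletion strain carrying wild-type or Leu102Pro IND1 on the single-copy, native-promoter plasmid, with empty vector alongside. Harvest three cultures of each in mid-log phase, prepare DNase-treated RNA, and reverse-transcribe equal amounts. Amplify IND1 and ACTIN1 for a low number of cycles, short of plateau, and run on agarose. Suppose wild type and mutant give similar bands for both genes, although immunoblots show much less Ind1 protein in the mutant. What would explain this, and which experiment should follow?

Your gel reports amplifiable IND1 template, so the first question is whether anything besides mRNA could supply it. The deletion removes the chromosomal source, and a blank empty-vector lane confirms primer specificity. That lane cannot reveal carried-over IND1 plasmid, however, which could give equal bands even if the mutant transcript were absent. To do so, residual DNA would have to rival the cDNA. That is unlikely with a single-copy plasmid, DNase treatment and few cycles, and a reaction without reverse transcriptase settles it.

Band intensity could also hide a modest difference. Short of plateau you might miss roughly twofold, but a transcript loss large enough to explain much less protein should show.

The blot, in turn, reports extracted protein that the antibody recognises. One substitution is unlikely to remove most binding by a polyclonal antibody, though it could matter for a monoclonal recognising that site. Aggregated protein could be missed if you blotted only a soluble fraction.

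The likeliest explanation is that the mutant is transcribed normally but its protein is unstable. Proline can disrupt a helix or core packing, leaving misfolded Ind1 to be cleared by mitochondrial proteases. Reduced translation or import is less likely from this substitution. Follow with a cycloheximide chase, after confirming that the dose stops translation in your strain, and blot whole-cell extracts, normalising each strain to its own starting signal. Include soluble and pellet fractions from mitochondria. I expect faster loss of Leu102Pro, and if its starting signal is too faint, use pulse labelling and immunoprecipitation.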